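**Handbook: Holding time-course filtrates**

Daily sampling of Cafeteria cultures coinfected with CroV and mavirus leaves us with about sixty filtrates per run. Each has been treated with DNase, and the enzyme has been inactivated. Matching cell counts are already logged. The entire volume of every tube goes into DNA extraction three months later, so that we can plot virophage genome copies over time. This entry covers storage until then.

1. Confirm the intended use. Freezing reportedly destroys mavirus infectivity, so future inoculum is banked as cloned cells carrying the integrated virophage. These tubes supply only DNA, so ordinary freezing is appropriate.
2. Record each volume and freeze the tubes at −80 °C, which preserves the qPCR template.
3. Thaw each once, immediately before extraction, so that all samples receive equal handling.
4. Extract without repeating the DNase treatment, because thawed capsids may no longer protect their DNA.
5. Quantify against a standard curve to obtain copies per millilitre.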